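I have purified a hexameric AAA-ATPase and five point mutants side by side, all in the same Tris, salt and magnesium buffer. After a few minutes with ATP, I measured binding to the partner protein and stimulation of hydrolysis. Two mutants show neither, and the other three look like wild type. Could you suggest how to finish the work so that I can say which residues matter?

First repurify all six proteins. Nucleotide conditions during purification can make a capable mutant look dead or a defective one look normal, and brief ATP exposure does not reliably undo this.

Split each culture before lysis. Purify half without nucleotide and half with 1 mM ADP in every buffer, changing nothing else. Repeat both assays at equal final ADP, comparing each mutant with wild type prepared the same way. Report both conditions, and trust most the defects they share. Evidence for this effect comes from one enzyme, so pilot it on yours.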